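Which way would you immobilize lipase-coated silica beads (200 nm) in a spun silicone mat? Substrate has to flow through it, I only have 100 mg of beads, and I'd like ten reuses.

I'd load the beads into the finished, cured mat by filtration, then crosslink them in place. Spinning them in wastes beads, buries the enzyme and exposes it to curing heat.

Start with 5 mg of beads on a 25 mm disc. Plasma treat the mat for about a minute, soak it immediately in 1 to 2 mg/mL branched polyethyleneimine for 30 minutes, and rinse. Disperse the beads at 0.5 mg/mL in 10 mM phosphate, pH 7, and recirculate at about 0.5 mL/min until the liquid clears. The positive coating captures negatively charged beads, which would otherwise pass through micron-sized pores. Fix with 0.1% glutaraldehyde for 30 to 60 minutes, avoiding Tris because it reacts, and wash thoroughly.

Try the fixation on 1 mg of beads first. If it costs too much activity, treat the coated mat with glutaraldehyde and rinse before adding beads. If capture is poor, use a polydopamine coating instead (2 mg/mL dopamine, pH 8.5, a few hours). For hexane or toluene feeds, which swell silicone, I'd switch to a thin bed of beads mixed with Celite over a 0.1 micron PTFE membrane.

Run that first disc through all ten cycles before committing more beads. Check that the reaction stops in the collected effluent, since continued conversion reveals escaping enzyme, and include a bead-free mat because silicone absorbs hydrophobic substrates.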